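The Canadian FRAX calculator exists to tell patients their chance of breaking a bone within ten years. It records earlier fractures as a simple yes or no, which puts someone with an old spinal fracture in the same category as someone with an old wrist fracture. The spinal patient's extra risk gets averaged away.

Chemists face something similar when tracing how trypanosome parasites make fat. Acetate tagged with heavy carbon enters fatty acids, yet their overall heavy-carbon content hardly moves, probably because so much untagged fat is already present. Whether the mixture holds patients or molecules, its unremarkable members mute the remarkable ones.

Now consider a proposal from cell biology.

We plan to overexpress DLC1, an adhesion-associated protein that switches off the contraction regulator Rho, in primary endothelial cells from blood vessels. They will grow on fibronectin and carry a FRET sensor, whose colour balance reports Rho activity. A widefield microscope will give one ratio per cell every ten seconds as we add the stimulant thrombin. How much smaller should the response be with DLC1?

That ratio gathers light from the cell's entire depth. When only a thin slice of a sample changes, the signal from everything else drowns it out. The membrane against the glass is our spinal patient, or our freshly made fat, and the rest of the cell is the crowd. The difference will probably be small, suggesting that DLC1 does little, although this hasn't been directly checked for FRET.

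It is known that DLC1 can block thrombin-induced Rho activation at this bottom membrane without lowering the cell's total active RhoA. No correction factor recovers that effect, as one can for fracture risk. Instead, use total internal reflection fluorescence (TIRF), which illuminates just the cell's underside, with dT-2xrGBD, a probe that gathers wherever the cell's own Rho is active. Film for 3 minutes before thrombin and 12 afterwards, dividing each cell's brightness by its starting average. At 2 minutes, look for a rise with GFP alone or catalytically dead DLC1, and a flat trace with the working protein.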